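Dear colleague,

Seeing few bacterial compartments in a day-old Anaplasma culture, you might think that few cells had been infected. In fact, many compartments have already released their contents and dropped out of the count.

A stem cell screen can deceive similarly. Cells given potent differentiation factors respond within a day, then die or get outgrown, so a late harvest underrates those factors. Both readouts arrive after the evidence has started leaving.

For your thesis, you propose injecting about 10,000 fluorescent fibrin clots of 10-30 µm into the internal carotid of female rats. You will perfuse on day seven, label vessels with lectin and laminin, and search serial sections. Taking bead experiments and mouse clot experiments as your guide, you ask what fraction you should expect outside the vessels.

You also depend on something outlasting a long wait, and anything removed meanwhile goes uncounted. Your clots are those compartments and those responsive cells. Losing them could persuade you that nothing lodged or crossed.

I expect no fraction at all, because you will probably find no clots. Beads in rats and clots in mice persist for days, but small fibrin clots in rats can be undetectable in vessels and parenchyma by 24 hours. The evidence is modest, so pilot immediately after injection and at 1, 3, 6 and 24 hours. Add a low, known dose of differently coloured polystyrene beads to verify delivery. Score fibrin while it is plentiful, and reserve day seven for beads.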